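A corner on a piece of isolated chick retina can launch a wave of depolarisation that silences light responses across the tissue. Slight mechanical injury is probably the trigger, so physiologists round off their pieces before recording.

Bone precursor cells, freshly moved to a new dish, turn on a stress signal for hours, possibly because spreading stretches their membranes. A drug's effect may vanish into that background. In each case, preparation provokes something easily mistaken for normal behaviour.

Exercise.

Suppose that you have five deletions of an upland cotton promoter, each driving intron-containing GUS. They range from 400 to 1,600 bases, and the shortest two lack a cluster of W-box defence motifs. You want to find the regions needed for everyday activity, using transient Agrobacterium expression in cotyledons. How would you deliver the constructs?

Solution. The constructs must enter tissue that can sense their delivery, and disturbed cells turn up stress-responsive genes. Inoculation is our cut corner or fresh dish. It could inflate the fragments retaining W-boxes, making an infection-responsive region seem necessary for everyday activity. Replated cells settle overnight, but no such waiting period is established here.

The choice of strain rests on limited observations, without a known explanation. LBA4404 yields about tenfold more GUS than GV3101 and fourfold more than EHA105, making it the first choice for faint constructs. It also raises wound-responsive transcription, as does the surfactant Silwet L-77. For this question, put all five constructs in EHA105, at an OD600 of 0.8–1.0, with 165 µM acetosyringone and 0.01% Tween 20. Check the remaining stress by comparing the wound marker GhWRKY40 in inoculated and untreated seedlings.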